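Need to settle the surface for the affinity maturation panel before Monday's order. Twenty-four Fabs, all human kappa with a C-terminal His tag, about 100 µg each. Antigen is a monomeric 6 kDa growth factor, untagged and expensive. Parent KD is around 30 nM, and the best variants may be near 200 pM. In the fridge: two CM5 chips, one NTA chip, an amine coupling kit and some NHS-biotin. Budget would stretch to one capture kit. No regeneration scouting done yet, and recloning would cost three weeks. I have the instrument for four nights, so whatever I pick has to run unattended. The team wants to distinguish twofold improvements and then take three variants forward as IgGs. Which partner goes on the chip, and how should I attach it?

Put the Fabs on the chip using a human Fab capture kit on CM5, and flow the antigen. You get fresh Fab each cycle and one established regeneration condition. NTA or anti-His drift could obscure your slowest off-rates. On anti-His, antigen binding may also release extra Fab, which blanks cannot correct and which can make a small antigen's curves sag.

- Amine couple the capture reagent to the active and reference cells, following the kit instructions.
- Capture 200 to 300 RU of Fab, starting at 1 to 2 µg/mL, for an Rmax around 25 to 35 RU.
- Run single-cycle kinetics in HBS-EP+ at 25 °C and 50 µL/min, with 120-second injections of 1.2, 3.7, 11, 33 and 100 nM antigen and a 10-minute dissociation. The panel should need only tens of micrograms.
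- Subtract a matching buffer cycle for every Fab, and regenerate with the kit's glycine, pH 2.1.

Use night one to test the parent and a few variants, and nights two and three for the panel, repeating the parent throughout to confirm that scatter is well below twofold. On night four, run the leaders in duplicate with a 10 to 20 nM top concentration and 30 to 60 minutes of dissociation.

If Fab capture proves unstable, try NTA for ranking, then amine couple the three finalists on your spare CM5 for single-cycle runs without regeneration. Use low-binding tubes and 0.1 mg/mL BSA so the dilute antigen survives the night.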